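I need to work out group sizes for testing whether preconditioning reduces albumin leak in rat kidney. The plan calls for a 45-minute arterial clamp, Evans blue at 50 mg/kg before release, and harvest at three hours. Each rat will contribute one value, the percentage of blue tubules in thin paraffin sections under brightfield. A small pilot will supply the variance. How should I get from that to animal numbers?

The usual fear would be treating tubules as independent replicates, but one value per rat disposes of that. What bothers me is building a calculation on the visibility of a tracer in a nearly transparent slice. If sectioning leaves too little depth, or processing draws the colour out, a large signal could read as nothing, and do so very consistently.

Those explanations are untested, but leaked Evans blue can indeed go unseen in these sections, even from a dark blue kidney. What stays visible is blood that entered the vessels after injection. My pilot could return a tiny mean and variance that say nothing about leak, and no number of rats would rescue the comparison.

The endpoint has to become albumin-immunopositive tubules before I calculate anything. I'll stain the pilot with anti-albumin at 1:1000 overnight at 4 °C, quenching peroxidase and including no-primary controls on injured tissue. I'll count luminal and diffuse cytoplasmic staining, leaving out vessels and small droplets, and keep zones separate because the corticomedullary boundary may be almost entirely positive. The dye stays for gross photographs and reflow, and group sizes will come from the between-rat variance of the albumin scores.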